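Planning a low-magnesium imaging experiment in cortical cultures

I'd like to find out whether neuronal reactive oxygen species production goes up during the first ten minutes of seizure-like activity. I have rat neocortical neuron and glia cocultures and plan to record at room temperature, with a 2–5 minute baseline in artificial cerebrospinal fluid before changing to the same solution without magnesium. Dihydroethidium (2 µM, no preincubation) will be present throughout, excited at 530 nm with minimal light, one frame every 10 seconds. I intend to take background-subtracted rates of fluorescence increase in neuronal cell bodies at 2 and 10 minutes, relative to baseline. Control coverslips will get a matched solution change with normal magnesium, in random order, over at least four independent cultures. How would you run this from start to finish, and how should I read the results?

I first ask what the dye does besides report oxidation. Its products are cations that collect in mitochondria and brighten on binding DNA, so mitochondrial depolarization during bursts could release them and mimic faster production. But 2 µM without preincubation keeps that store small. Doubling the slope for ten minutes would require redistribution to supply roughly two to five times the signal accumulated during baseline. A brief early jump is conceivable, but a sustained rise is unlikely to arise this way.

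Next I consider delivery. Continued dye loading, oxidation by light and air, DMSO and the solution change could all affect slopes, but matched controls share them. Magnesium competes with ethidium for DNA, yet intracellular magnesium should change little in ten minutes. Modest swelling should also matter little if I integrate over the whole soma.

Finally, room temperature could weaken bursting, so I'd confirm activity in sister coverslips by calcium imaging or patching.

I'd run it as planned, making fresh, light-protected dye with identical concentration and DMSO in both solutions, and equilibrating the tubing with it. I'd identify neurons beforehand, record until the baseline is linear, exchange the bath thoroughly and continue for 11 minutes with fixed, unsaturated settings. Then I'd fit slopes over 1–3 and 9–11 minutes, divide by baseline and compare with controls, treating each culture as a replicate. On spare coverslips, I'd wash out the dye and add FCCP to gauge any redistribution jump, and check that APV suppresses the low-magnesium response.

I expect steeper slopes without magnesium, and I'd read a sustained excess over controls as increased neuronal oxidant production. An isolated early step would be weaker evidence, while a late flattening could reflect limited dye supply. Because 530 nm excitation detects ethidium as well as the superoxide-specific product, I'd report dihydroethidium oxidation without attributing it specifically to superoxide.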